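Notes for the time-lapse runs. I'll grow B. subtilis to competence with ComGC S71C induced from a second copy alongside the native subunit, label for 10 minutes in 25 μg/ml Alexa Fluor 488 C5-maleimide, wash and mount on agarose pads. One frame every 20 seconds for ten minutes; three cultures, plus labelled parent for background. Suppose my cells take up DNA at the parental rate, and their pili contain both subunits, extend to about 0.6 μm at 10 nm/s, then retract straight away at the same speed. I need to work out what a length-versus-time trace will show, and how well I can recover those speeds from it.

Let's draw one event. We get 60 seconds out and 60 seconds back, moving 0.2 μm per frame. With lucky timing, we sample 0, 0.2, 0.4, 0.6, 0.4, 0.2 and 0 μm.

Could the cysteine spoil the machinery? Uptake is parental and the pili contain both subunits, so a serious defect is unlikely.

This labelling method was developed on Gram-negative pili, often a micrometre or longer, and relies on filaments clearing the cell's glow. Our thicker wall hides only tens of nanometres, but diffraction obscures roughly the first 0.25 μm. That leaves three or four good points per event. With a rough length error of 50 nm, a single-step speed is uncertain by about 35%.

We can also miss the turnaround by ten seconds, giving two readings of 0.5 μm that mimic a pause. Including that interval would lower our speed estimate.

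So we expect a coarse triangle lasting about two minutes, with its base obscured and its peak at 0.5–0.6 μm. Individual speeds will be rough, but fitting both slopes across a few dozen events, with the apex free to fall between frames, should recover about 10 nm/s each way. Resolving brief pauses would require faster imaging.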